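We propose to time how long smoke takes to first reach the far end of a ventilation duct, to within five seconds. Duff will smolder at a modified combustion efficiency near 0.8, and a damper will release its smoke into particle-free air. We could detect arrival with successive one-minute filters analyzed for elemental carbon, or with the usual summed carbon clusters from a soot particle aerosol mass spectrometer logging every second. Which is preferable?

The second method treats its sample vigorously, and such procedures can generate part of what they report. PCR does so when long and short strands pair into hybrids that pass for new transcripts. In smoldering smoke, the laser probably chars organics, so anyone quantifying black carbon should count only C₁⁺–C₄⁺ or risk a tenfold excess.

That may well happen here, but you are asking only when the signal begins. The laser cannot char smoke that has yet to arrive, so ions from char mark the same moment as ions from soot.

Choose the spectrometer, since one-minute filters cannot resolve five seconds. Keep the usual cluster sum, and measure from the damper's opening to the first rise above baseline.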